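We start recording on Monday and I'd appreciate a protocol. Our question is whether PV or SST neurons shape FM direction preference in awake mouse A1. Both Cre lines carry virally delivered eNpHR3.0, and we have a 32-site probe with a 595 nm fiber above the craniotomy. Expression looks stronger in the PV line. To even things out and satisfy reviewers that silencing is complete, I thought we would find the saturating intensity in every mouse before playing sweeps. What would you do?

Use the lowest intensity that clearly increases spontaneous firing in each mouse, approach it from below, and match the lines on that increase.

Searching for saturation means removing much of the inhibition that keeps recurrent excitation stable. Sound responses can disappear, and the cortex can fall into bursting from which it does not recover. Every later trial, including controls, would then sample an altered network in which SST suppression might seem ineffective.

**Begin unexposed.** Save spontaneous activity and responses to reference sweeps. You want sustained firing. Quiet stretches broken by bursts at this stage may reflect bleeding, drill heat, or repeated insertions.

**Set the light.** With the speaker silent, deliver short pulses, starting very dim, and go no higher once firing clearly rises. Surface intensities of 1–3 mW/mm² often suffice. Check that 100 × (on − off)/off lies around 25–100% and is similar between lines. This also addresses your expression difference, since the same brightness can silence to different degrees.

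**Collect the data.** Keep that setting and mix light-on with light-off trials. Start the light 500 ms before the sound and end it 300 ms after sound offset. Cover roughly 5–40 octaves/s in both directions.

**Score selectivity.** For each condition, subtract its own 200 ms presound baseline, zero any negative responses, and calculate |U − D|/(U + D) from the upward and downward responses.

**Verify the state.** Compare light-off firing, burstiness, and reference responses with the initial recording, both after titration and when you finish. The lasting disruption rests on one lab's unquantified observation, and results elsewhere are mixed, so show reviewers your own comparison. A null after a persistent shift calls for gentle repetition in new mice before more power.

SST suppression may lower selectivity only partly, mainly by lifting non-preferred responses, while matched PV suppression may leave it intact. Partial suppression cannot rule out either cell type.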